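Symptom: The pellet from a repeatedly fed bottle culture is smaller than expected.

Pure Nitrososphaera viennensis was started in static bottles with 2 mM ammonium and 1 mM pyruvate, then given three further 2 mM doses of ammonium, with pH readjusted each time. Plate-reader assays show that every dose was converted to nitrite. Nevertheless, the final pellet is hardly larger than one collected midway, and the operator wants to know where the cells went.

Likely cause: The missing cells never grew. Pyruvate is spent removing the peroxide that accompanies ammonia oxidation. Once it is scarce, cultures can make nitrite without multiplying, so the assay overstates biomass.

Remedy: Add up all ammonium doses and bring the total pyruvate supplied to at least half that amount. These bottles received 8 mM, so they needed another 3 mM pyruvate. Make up that deficit, then include 1 mM with every further 2 mM dose. The exact requirement is uncertain, so confirm renewed growth by counting cells.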